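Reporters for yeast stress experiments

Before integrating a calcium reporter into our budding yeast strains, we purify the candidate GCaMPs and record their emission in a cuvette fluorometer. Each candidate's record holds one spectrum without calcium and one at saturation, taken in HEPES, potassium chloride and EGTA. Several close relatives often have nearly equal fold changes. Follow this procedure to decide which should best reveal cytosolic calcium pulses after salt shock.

1. Treat near ties as undecided. Yeast cytosol contains magnesium, which can multiply a GCaMP's calcium-free emission severalfold without affecting saturation. Relatives one residue apart can respond very differently, and the recorded spectra cannot show this.

2. Prepare four cuvettes per candidate, containing neither ion, magnesium alone, saturating calcium alone, and both. Use 1 mM free Mg²⁺ after chelation, equal protein and yeast cytosolic pH, so that the comparison reflects the cell.

3. Divide the reading with both ions by the reading with magnesium alone. Select on this ratio, R, because it includes the raised baseline. Test 0.5–2 mM to expose fragile rankings.

4. Titrate calcium in magnesium for Kd and Hill coefficient n, since affinity may shift. Resting calcium c gives activation θ = cⁿ/(Kdⁿ + cⁿ) and limits ΔF/F₀ to R/[1 + (R − 1)θ] − 1.

5. Compare peak emission, because dim reporters disappear into autofluorescence.

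6. Try the finalists from plasmids with salt shock and ionomycin before integrating. Support for this effect is narrow, so benefits in yeast need checking.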